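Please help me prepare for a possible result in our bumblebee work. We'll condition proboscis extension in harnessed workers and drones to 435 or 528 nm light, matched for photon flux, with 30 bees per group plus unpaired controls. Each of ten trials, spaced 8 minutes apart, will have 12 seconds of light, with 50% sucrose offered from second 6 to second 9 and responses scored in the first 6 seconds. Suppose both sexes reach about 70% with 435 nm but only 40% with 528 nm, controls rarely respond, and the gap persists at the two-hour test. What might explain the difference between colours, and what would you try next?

Your light outlasts the sucrose by three seconds, which in principle adds a backward pairing. However, its onset reliably predicts reward six seconds later, and bees are probably still tasting sucrose during the tail. Both colours share this timing and scoring precedes it, so it is an implausible source of the gap. I would leave it alone.

The likeliest explanation is that 435 nm is the more effective conditioned stimulus. Bumblebees have an innate bias towards violet and blue, and equal photon flux does not mean equal salience, because receptor sensitivity and background adaptation differ. Quiet unpaired controls argue against simple light-evoked extension, and persistence at two hours fits a stronger association. Agreement between sexes suggests a shared visual or learning bias.

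Next, I would train with several intensities of each colour, spanning roughly a hundredfold range. If brighter green or dimmer blue closes the gap, effective stimulus strength is the likely cause. If blue stays ahead after both curves plateau, that favours a colour-specific learning bias.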